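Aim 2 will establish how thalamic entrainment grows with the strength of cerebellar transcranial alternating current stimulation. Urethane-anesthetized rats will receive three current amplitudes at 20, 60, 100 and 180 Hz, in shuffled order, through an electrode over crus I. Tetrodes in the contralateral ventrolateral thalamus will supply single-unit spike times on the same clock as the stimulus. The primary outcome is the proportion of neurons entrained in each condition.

Every neuron will be scored in every condition by the larger of PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, where θ denotes its N spike phases. Scores above a conservative 4.2/√N will count as entrainment, with histograms inspected and the threshold varied as checks.

The doubled-phase term is required because this stimulation often produces two firing peaks about 180° apart, particularly at the frequencies that entrain best. Such peaks cancel in PLV1 and ordinary pairwise phase consistency but align after doubling. Omitting it would classify strongly driven neurons as unresponsive.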